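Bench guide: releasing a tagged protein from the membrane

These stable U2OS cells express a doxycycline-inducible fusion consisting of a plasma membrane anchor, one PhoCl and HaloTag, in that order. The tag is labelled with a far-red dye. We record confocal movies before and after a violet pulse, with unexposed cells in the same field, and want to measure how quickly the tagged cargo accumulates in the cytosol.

Cargo tethered at both ends, such as doubly caged Cre, needs two cleavages and can stay trapped despite photoconversion. This fusion has one tether and one cleavage site, so analyse it normally without redesign.

1. Subtract background and measure cytosolic far-red intensity, because this follows the cargo itself.
2. Normalise to the pre-pulse signal, since expression varies among cells.
3. Correct against unexposed neighbours to account for bleaching during imaging.
4. Report the time to half the final rise, which describes speed even when release is incomplete.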